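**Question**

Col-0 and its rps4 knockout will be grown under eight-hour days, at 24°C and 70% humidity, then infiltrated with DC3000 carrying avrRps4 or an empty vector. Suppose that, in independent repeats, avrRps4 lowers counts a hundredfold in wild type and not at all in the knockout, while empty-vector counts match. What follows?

**Model answer**

Removing a single component can understate its importance if another preserves the outcome. Vinculin, for example, stays folded shut when only one of its two internal contacts is weakened.

That error needs a working backup. At 22°C, Col-0 can have one, partly through SNC1, leaving the knockout as resistant as wild type. Laboratories differ on this, so the pattern needs checking locally.

This experiment supplies that check for 24°C, where the backup can fail while RPS4 still works. The knockout has no protection left, so nothing is covering for it. Read the comparison as usual: in Col-0 at 24°C, RPS4 is required for all the detectable protection, a contribution of two log units.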